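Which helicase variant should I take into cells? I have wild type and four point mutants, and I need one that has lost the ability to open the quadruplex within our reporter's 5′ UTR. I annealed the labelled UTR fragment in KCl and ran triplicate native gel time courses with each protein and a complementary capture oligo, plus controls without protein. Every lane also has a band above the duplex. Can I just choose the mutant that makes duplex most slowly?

**Accepted answer:** First establish that wild type opens the fold you care about. Your upper band may be intermolecular quadruplex, which yields identical duplex. If it supplies the product, you would be ranking mutants on dismantling RNA assemblies, possibly without any of them opening the intramolecular fold.

Identify the bands against folded RNA and a duplex marker. If the upper one occurs without protein, it is not an enzyme complex, and fading after lithium annealing supports a quadruplex assignment.

Next, express every band as a fraction of all RNA in its lane and plot each over time. Calling the intramolecular fraction m, calculate 1 − m(t)/m(0) for every protein and control. Where m declines, fit c + A·exp(−kt) to obtain an apparent rate. You want a mutant that behaves like the oligo-only control while wild type reproducibly depletes m further.

If wild type leaves m flat, these gels cannot choose your mutant. Confirm its activity on a less stable, two-tetrad substrate. Evidence that helicases spare intramolecular folds is narrow, so let your own band fractions decide whether yours does.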